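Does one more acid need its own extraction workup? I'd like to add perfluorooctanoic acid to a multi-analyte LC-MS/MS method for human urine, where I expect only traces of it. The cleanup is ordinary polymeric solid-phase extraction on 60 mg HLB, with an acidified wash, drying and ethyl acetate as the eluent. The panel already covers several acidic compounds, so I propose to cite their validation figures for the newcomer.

It does, because being an acid doesn't predict how a compound behaves here. Some acids recover well in your procedure, but perfluorooctanoic acid fares much worse than it does on 30 mg Bond Elut Plexa. Water lingering in the larger HLB bed possibly hampers its elution.

Put one urine pool through both products. For each, you need a reagent blank, a urine blank, triplicates spiked ahead of extraction (A), and triplicates spiked after elution but ahead of evaporation (B). Recovery in percent is 100 × area A / area B. If the pool has its own perfluorooctanoic acid, spike an isotopically labeled form.

For Plexa, use 1 mL of 5% methanol containing 1% formic acid, dry the bed, and collect 1 mL of ethyl acetate. Double both volumes for HLB. Pick the spike level after checking suppression against a neat standard, since urine can also weaken the signal.

Include your existing analytes, because the advantage can flip, as it does for 5-hydroxy-imidacloprid. Provided your other trace targets hold up, transfer the method to Plexa.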